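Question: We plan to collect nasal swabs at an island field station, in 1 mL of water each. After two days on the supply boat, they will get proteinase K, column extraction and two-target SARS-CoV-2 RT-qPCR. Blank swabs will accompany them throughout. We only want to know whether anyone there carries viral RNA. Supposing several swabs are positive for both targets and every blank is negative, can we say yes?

Best answer: Most people would ask about contamination, but clean blanks that shared the whole journey argue against it.

More interesting is the interval before anything protects the sample. Active mixtures keep changing, so their original contents get underestimated. A fragile drug metabolite, for instance, can vanish from plasma during lengthy preparation, probably by breaking down into another. Your nasal RNases may likewise consume viral RNA at sea. If you were counting infections, weak positives could be missed, and you would want proteinase K in the water before the swab.

But degradation only removes target. It cannot create viral RNA in a swab that had none, and your conclusion rests entirely on positives. Add the enzyme on receipt as planned, and if you get that result, report that viral RNA was present at the station.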